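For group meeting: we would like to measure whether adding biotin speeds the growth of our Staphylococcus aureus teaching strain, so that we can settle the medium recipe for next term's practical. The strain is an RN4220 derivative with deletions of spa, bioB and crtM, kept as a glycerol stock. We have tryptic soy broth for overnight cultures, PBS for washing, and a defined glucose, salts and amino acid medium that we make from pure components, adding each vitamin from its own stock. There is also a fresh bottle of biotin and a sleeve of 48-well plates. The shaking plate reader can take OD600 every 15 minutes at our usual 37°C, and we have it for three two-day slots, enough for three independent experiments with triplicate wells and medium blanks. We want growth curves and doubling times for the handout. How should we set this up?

The genotype changes our question. Losing spa and crtM should hardly matter for growth, but bioB encodes biotin synthase, so our strain cannot make its own biotin. Our medium is built from pure components, with no fatty acids to ease the requirement, so we can be fairly sure that omitting biotin will prevent sustained growth. A simple plus and minus comparison would spend three slots confirming that, when the recipe depends on how much is enough.

Could we be fooled into seeing a mere speed-up? Tryptic soy broth contains biotin, and cells need very little. Washing removes what is outside them, but their internal supply could support a few divisions, tempting us to report a doubling time for a culture that is running out. A small inoculum should keep that growth near the blank. Traces in our other ingredients seem a lesser risk, and wells without biotin would reveal them. Evaporation over two days could distort late readings, but our doubling times will come from the early hours.

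At low concentrations we expect biotin mainly to set the final density, with the growth rate levelling off sooner as the dose rises. We cannot predict the threshold closely, so we need a wide range.

Let's run a titration at 0, 0.01, 0.1, 0.3, 1, 3, 10, 100 and 1,000 ng/mL, with all other vitamins held constant. We'll wash each overnight culture twice in PBS and inoculate at a calculated OD600 of 0.001, using triplicate wells and medium blanks, and read every 15 minutes with shaking at 37°C. Each slot gets a fresh culture, and we'll fit doubling times only where blank-corrected growth is clearly exponential. The recipe will use about ten times the lowest concentration giving full rate and yield, and the handout will explain that this strain requires biotin.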